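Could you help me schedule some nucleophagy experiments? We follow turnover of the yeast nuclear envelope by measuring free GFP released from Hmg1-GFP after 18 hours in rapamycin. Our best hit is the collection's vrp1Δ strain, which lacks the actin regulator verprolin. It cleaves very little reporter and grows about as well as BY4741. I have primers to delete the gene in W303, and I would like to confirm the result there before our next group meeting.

The usual approach is to remake the deletion and repeat the overnight blot, but that assumes the remake will be as healthy as your collection strain. Verprolin loss normally causes severe actin-patch defects and temperature sensitivity. Your vigorous copy may carry a suppressor, so expect the new knockout to be sick and probably to die during treatment. Growing more cells will not help, because death confounds reporter delivery and cleavage. Start building a degron now.

1. Make fresh deletions in BY4741 and W303. Spot them beside both parents and the collection strain at 25 and 37 °C. If only the fresh deletions are temperature sensitive, plan from their behavior. This suggests suppression without identifying a mutation.

2. Stain for dead cells at zero, three and 18 hours of rapamycin. I am extrapolating from other severe patch mutants, so your counts decide the window. If the fresh cells stay viable, keep your endpoint.

3. Otherwise, use an auxin-inducible Vrp1 degron in a TIR1 strain. Start with 250 µM auxin for 90 minutes, confirm depletion by blot, and add 200 ng/mL rapamycin. Pretreating with 250 µM CK-666 instead tests the need for Arp2/3.

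4. Read out early, since acute inhibition can also kill overnight. Score the percentage of Atg11 puncta that overlap the receptor at zero and three hours. With Atg40, the cortical ER receptor, expect roughly a threefold rise in controls. Your receptor is Atg39, so establish its response in wild type before looking for a blunted rise. Include vehicle controls and auxin-treated cells without the degron.

5. Colocalization covers only an early step, so test degradation in a milder mutant such as myo5Δ. Divide free GFP by free plus fused GFP and normalize to wild type.

6. Check bulk autophagy with Pho8Δ60 before calling the defect selective.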